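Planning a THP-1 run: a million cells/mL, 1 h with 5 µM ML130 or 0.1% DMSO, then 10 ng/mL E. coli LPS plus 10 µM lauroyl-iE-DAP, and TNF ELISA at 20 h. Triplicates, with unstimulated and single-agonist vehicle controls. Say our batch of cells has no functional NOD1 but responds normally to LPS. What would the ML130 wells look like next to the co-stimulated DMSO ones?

I'll follow one of these cells through the run. For the first hour it takes up ML130, but there is no working NOD1 pathway to inhibit. Then both agonists arrive. LPS engages TLR4 within minutes, and TNF secretion follows over the next few hours. Lauroyl-iE-DAP enters too, but without its receptor it adds no NOD1 signal. At 20 h I am measuring accumulated TNF from what was essentially an LPS response.

My main question is whether ML130 could also dampen TLR4 signalling, since that would lower TNF and resemble blocked synergy. It would have to inhibit that pathway, or a shared step such as NF-κB activation, appreciably at 5 µM. ML130 is selective for NOD1 over other routes to NF-κB, and this is an ordinary working concentration, roughly ten times its cellular IC50. I can't exclude a small off-target effect, but I wouldn't predict a substantial one.

I also wonder whether the long exposure leaves the cell too unwell to respond. Much of the TNF is released early, so late stress would have little influence, and neither this dose nor 0.1% DMSO should cause marked early toxicity, provided the solvent is matched between arms.

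I therefore expect the ML130 wells to give about the same TNF as the co-stimulated DMSO wells. Both should sit near the LPS-only level, well above unstimulated cells, while lauroyl-iE-DAP alone stays at baseline. There would be no synergy for ML130 to remove.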